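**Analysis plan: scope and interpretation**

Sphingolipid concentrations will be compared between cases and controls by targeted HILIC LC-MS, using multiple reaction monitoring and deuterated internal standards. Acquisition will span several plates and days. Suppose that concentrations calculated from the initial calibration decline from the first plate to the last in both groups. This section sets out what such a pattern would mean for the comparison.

A decline with run order will be examined as possible calibration drift before any biological interpretation. Slopes can change in large batches, particularly for sphingolipids, even when each analyte has its own deuterated standard. A 10% fall in slope makes affected samples read about 10% low against the initial curve, and a pooled fit preserves the trend.

Each 96-well plate will therefore carry at least one curve and six quality controls (QCs), evenly distributed among the samples. Sealed aliquots of one calibration series and one pooled QC extract will be reinjected at the start, middle and end. QC precision will be calculated under both initial and nearest-curve calibration.

The following rules will apply to each lipid.

- If slopes and QC area ratios remain within replicate scatter, one curve will be retained.
- If slopes alone change, the calibrators will be investigated before any recalibration.
- If reinjections are stable but plates differ, preparation will be reviewed.
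- If slopes and QC ratios fall together, samples will be requantified from the nearest curve in injection order, and the groups will be compared on those values.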